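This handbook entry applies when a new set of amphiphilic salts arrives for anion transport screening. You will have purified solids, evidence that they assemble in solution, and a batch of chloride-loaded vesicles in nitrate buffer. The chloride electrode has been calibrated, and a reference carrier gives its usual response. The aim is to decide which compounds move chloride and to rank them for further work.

An efflux trace arises only after a compound leaves its stock, reaches the membrane and carries ions across. It therefore reflects delivery too, and a self-associating transporter can look inactive from plain water.

1. Prepare 5 mM stocks in neat DMSO, even for water-soluble salts, to reduce that risk. Add them directly to stirred vesicles.
2. Start at 10 mol% and work upward, because weak transporters need high doses. Calculate the aliquot as (mol%/100) × lipid concentration × sample volume / stock concentration.
3. Vary only the volume, since stock strength can affect aggregation. Use matched DMSO blanks to find where solvent leakage limits dosing.
4. Repeat any aqueous negative from DMSO before rejecting the compound, as activity may then appear.
5. Compare DMSO, water and 95:5 water/ethanol at one dose on one vesicle batch, because findings differ among laboratories. The water/ethanol mixture can match DMSO for some compounds in pH-gradient assays, and the contrast with plain water in electrode assays is unexplained.
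6. Record stock solvent and concentration with each potency so that others can reproduce it.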